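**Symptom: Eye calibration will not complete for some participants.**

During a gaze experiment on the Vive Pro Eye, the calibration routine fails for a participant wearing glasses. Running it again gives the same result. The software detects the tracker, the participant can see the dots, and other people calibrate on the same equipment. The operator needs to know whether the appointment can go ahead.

**Likely cause:** The frames may have pressed the rubber light-blocking flaps at the bottom of the headset onto its lenses, hiding the infrared illuminators. The picture can still look normal. Rerunning the software leaves the blockage in place, and dismissing the participant may lose someone trackable.

**Remedy:**

1. Take the headset off and fold the flaps down, away from the lenses.
2. Look for fog, especially on cold days or in the first session. Let the headset warm until both sets of lenses stay clear when worn.
3. Ease it over the glasses, making sure the frames do not push the flaps back. Do this at every refitting.
4. Calibrate with the glasses on.
5. If failure persists after another check, try the participant's own contact lenses.

**Limits:** This generally works, but the evidence is informal, so keep a record of your retries. Reflections, distortion, or frames may still prevent tracking. Expect less accurate, noisier gaze with glasses, and validate each eye at your stimulus positions before recording.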